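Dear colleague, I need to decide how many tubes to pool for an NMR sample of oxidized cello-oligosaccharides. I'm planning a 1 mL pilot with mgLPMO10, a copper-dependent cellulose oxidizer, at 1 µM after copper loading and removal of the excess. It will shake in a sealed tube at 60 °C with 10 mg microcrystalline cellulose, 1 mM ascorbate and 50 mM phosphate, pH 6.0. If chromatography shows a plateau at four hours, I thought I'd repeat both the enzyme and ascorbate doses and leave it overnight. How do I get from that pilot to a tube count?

Drop the second ascorbate dose before you calculate anything. At 60 °C in your mixture, mgLPMO10 stalls because functional enzyme is gone, while enough reductant survives to support a new dose. Ascorbate alone brings no recovery, and repeating both ingredients produces less than repeating just the enzyme. Your proposed pilot would commit you to more tubes and more protein than necessary.

1. At four hours, add 1 nmol of mgLPMO10 in a small volume to the 1 mL reaction, keeping its original liquid.
2. Reseal it and shake at 60 °C for a further 20 hours.
3. Filter, carry out your intended purification, and quantify the oxidized oligosaccharides recovered.
4. Divide the amount your NMR facility requires by that recovery, and round up to obtain the tube count.
5. Set aside 2 nmol of enzyme for each tube.

Don't shrink the count by assuming that you can keep restarting the same tubes, as success beyond one restart remains an open question. Make the sample from identical 1 mL reactions, each topped up once with enzyme only.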